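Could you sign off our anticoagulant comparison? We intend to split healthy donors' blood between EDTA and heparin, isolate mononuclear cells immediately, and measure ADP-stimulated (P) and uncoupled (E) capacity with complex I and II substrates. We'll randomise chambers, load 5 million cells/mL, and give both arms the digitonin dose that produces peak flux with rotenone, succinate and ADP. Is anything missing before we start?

I'd question the step where "most flux" in one assay becomes "right dose" for another. Optimising protects only the outcome you optimise. Giving both arms the same treatment doesn't guarantee that other effects cancel, either, because the arms may differ in how well they bear it.

For you, the unprotected outcome is E. Mononuclear cells respond biphasically in that titration, and peak flux comes at a dose that pulls E under P when you run the full sequence. We don't know how the inhibition arises. Both arms could read low, and if one happened to be more sensitive, you might reject a perfectly usable collection tube.

Before starting, take cells from each tube type through the entire protocol at 2, 3, 4, 5 and 6 µg per million, one dose per chamber. Leave out oligomycin and add FCCP in small steps, so that neither is responsible for a low E. As the dose rises, expect P to climb while ADP gains access, then E to slip, and finally both to fall. Work at the point where E roughly equals P and neither has begun to drop, confirming that this holds for both anticoagulants.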